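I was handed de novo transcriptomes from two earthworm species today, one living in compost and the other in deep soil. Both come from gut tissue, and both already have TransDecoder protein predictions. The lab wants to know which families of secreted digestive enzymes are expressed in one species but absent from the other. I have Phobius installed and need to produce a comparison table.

Ordinarily I would run Phobius once and tally the positives by family, but that could manufacture absences. If TransDecoder starts an enzyme too far upstream in one assembly, its signal peptide sits too deep and may be scored as a transmembrane helix. I would then mistake an annotation error for a dietary adaptation.

So both species need the same repair before I count anything. I will scan all ORFs, partials included, and pull out signal-negative proteins with a helix beginning within about 70 residues. I will cut each back to the last methionine before its helix and resubmit it to Phobius. Only a newly predicted signal peptide justifies the cut. If there is no methionine, I will record the protein as unresolved, which is different from absent. After combining old and new positives, I can drop those retaining helices and tally families.

This repair has no measured error rate, so I will build the table with and without rescues. Wherever a conclusion changes, I will check the revised starts against homologs.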